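A backup can make a working component appear idle. Bacteria deprived of their receptor for transferrin, an iron-carrying protein, may still grow on it when the agar contains only modest amounts of chelator. Another transporter probably picks up released iron. Growth alone, like any final outcome, cannot identify the supplier.

Exercise.

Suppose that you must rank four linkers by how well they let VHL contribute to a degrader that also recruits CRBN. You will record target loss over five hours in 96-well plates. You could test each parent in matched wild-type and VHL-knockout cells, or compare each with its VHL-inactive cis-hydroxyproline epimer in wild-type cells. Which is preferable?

Solution. Both designs leave a second route running, so anything that strengthens it will shrink the apparent loss. Target depletion corresponds to bacterial growth, and CRBN to the spare transporter. The second design also changes the compound, and an epimer can probably attain higher intracellular exposure than its parent. It may therefore degrade as well or better despite a large VHL contribution, sending a good linker to the bottom of your list. Whether this happens must be established for each pair.

Choose the knockouts, which hold the chemistry fixed. For each parent, plot degradation rate against dose and compare the plateaus between cell lines. If you also use epimers, determine IC50(live)/IC50(lysed) for CRBN tracer displacement. With equal lysed values, a ratio below the parent's suggests that the epimer has an exposure advantage.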